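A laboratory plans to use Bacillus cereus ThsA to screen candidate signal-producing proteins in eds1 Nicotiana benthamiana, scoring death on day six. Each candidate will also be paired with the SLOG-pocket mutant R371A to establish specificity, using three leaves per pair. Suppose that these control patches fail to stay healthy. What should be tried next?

The control relies on an alteration having a single effect, but structures that perform one task often support another. Removing phosphorylation sites from a flexible protein region, for example, can also weaken partner binding, probably because the partner contacts those residues.

In ThsA, the sensing domain appears also to suppress NADase activity. R371A kills these leaves unaided, so real signal producers would be discarded as nonspecific.

Do not just pick another pocket substitution, since several also raise activity. Treat each as potentially autoactive until it has been expressed alone beside unstimulated wild type in this host, with protein levels and 40-hour NAD+ compared. Meanwhile, dilute each candidate until it is harmless alone, and rerun the screen using wild-type ThsA, with the candidate's catalytic-glutamate mutant as its control.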